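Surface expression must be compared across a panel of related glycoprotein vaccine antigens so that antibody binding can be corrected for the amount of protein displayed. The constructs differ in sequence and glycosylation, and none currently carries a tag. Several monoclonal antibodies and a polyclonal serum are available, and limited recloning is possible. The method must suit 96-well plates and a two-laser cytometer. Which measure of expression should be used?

Use a common extracellular epitope tag, detected with a directly conjugated antibody. It is the best use of the limited recloning, because binding of antibodies against the antigen itself varies with sequence, glycosylation and folding.

Put one Myc, HA or V5 tag on a short flexible linker at the same exposed position in every construct, such as just after the signal peptide cleavage site. First compare two or three tagged constructs with their untagged parents to confirm that the tag is accessible and antigenicity is unchanged.

Stain live cells on ice for 30 minutes with saturating anti-tag Alexa Fluor 647, titrating from about 1 to 10 µg/mL. Read test antibodies in PE, using parallel wells if the two interfere. Subtract mock-transfected background, then divide test median fluorescence by tag median fluorescence. Include a reference construct on each plate, and distrust ratios when the tag signal is near background.

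If tagging the whole panel is impractical, there are two alternatives:

- A monoclonal antibody works well if its epitope is conserved, insensitive to conformation and bound equally across the panel.
- Polyclonal serum is better for a divergent panel, but favours variants resembling its immunogen, so check it against a tagged subset or surface biotinylation.

Co-expressed GFP is useful for gating transfected cells, but does not measure surface display.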